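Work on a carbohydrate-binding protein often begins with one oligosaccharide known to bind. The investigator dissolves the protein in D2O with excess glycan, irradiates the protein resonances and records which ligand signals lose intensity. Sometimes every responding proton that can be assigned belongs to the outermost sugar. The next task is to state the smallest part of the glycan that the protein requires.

Saturation transfer reports only on nonexchangeable ligand protons within about 5 Å of protein protons. Hydroxyl hydrogen bonds are not seen directly, and overlapping resonances can conceal other contacts. The second sugar may therefore appear silent, even at its linkage proton, while providing nearly a third of the interface. For a weak ligand, removing that contribution can abolish detectable binding.

The minimal ligand must consequently be established by changing the molecule. Under matched conditions, compare the parent glycan, a linkage isomer and the methyl glycoside of the terminal sugar, using 25–50 µM protein and 1–2 mM ligand.

Binding by all three shows that the terminal sugar suffices, although affinities may differ. Binding by the parent alone implicates the neighbour and its linkage. Failure of just the isomer suggests a steric clash, whereas failure of just the glycoside suggests extra contacts that tolerate either linkage.

Evidence on how often silent neighbours matter is thin, so confirm each assignment by competition, affinity measurement or a structure. Any negative result applies only to the concentration tested.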